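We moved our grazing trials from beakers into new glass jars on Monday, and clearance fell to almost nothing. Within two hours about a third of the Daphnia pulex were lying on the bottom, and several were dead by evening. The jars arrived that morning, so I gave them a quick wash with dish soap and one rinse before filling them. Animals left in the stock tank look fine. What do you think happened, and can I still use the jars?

Dish soap residue is much the likeliest cause. One rinse can leave enough surfactant to immobilise and kill Daphnia, and they stop feeding at lower doses still. The jars should be fine once properly cleaned.

Scrub them in hot water with a soap-free brush, rinse five or six times under the tap, then three times with deionised water. If you have it, a soak in 5 to 10% hydrochloric acid before the deionised rinses also removes metals and alkaline residue from new glass (wear gloves and goggles). Leave them full of culture water overnight and discard that before use.

Before the next trial, put five to ten fresh animals in each of three cleaned jars and three old beakers, with the same water and algae. Check them at two and 24 hours. If they swim normally in both, compare clearance too, since feeding is more sensitive than survival. Similar rates mean you can go ahead. If the jars are narrower and the water deeper, even healthy animals may swim more slowly and clear somewhat less, so keep to one vessel type for trials you want to compare.

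If only the jars still cause trouble, suspect a manufacturing residue or any lids you used, as liners and rubber seals can hold soap or leach chemicals. Try them without lids, and if that fails, go back to beakers or buy plain borosilicate. If animals suffer in both types of vessel, check the trial water for chlorine or a temperature mismatch, and repeat with filtered stock tank water.

Discard Monday's data and keep the survivors out of both the trials and the stock, because they may feed poorly even after they look recovered. Label the cleaned jars "live animals, no detergent" so nobody helpfully washes them. Hot water and a deionised rinse straight after use are normally all they need.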